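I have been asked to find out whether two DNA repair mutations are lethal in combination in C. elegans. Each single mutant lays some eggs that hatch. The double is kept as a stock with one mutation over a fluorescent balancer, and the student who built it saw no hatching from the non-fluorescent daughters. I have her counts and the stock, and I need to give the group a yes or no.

All those daughters came from one balanced stock, and a parental balancer can affect apparent viability even in animals that have lost it. More eggs won't test that. For instance, mus-81; him-6 and slx-1; him-6 look completely lethal from him-6/nT1, yet reach roughly 15–20% viability with the chromosome I mutation over hT2, which is the better stock for them. I'll rebuild our double with a different balancer, preferably over the other locus, and score first-generation homozygotes again. Meanwhile, I'll report no hatching from this stock, name its balancer, and say it may contribute.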